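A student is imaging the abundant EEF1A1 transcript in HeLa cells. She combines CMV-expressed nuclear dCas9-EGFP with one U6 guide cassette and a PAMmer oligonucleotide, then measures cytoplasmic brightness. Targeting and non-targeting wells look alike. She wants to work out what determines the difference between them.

The telling detail is one U6 cassette paired with CMV-driven protein. Let n cassettes each sustain g guides, with P dCas9 molecules present. Each complex needs one guide, so the loaded fraction cannot exceed min(1, ng/P). Only loaded molecules recognize EEF1A1, yet all fluoresce. When ng is far below P, extra transcript cannot lift this ceiling, and extra protein adds background. Therefore, raise n to between three and six complete cassettes per plasmid and, if possible, lower P through inducible expression. Because the shortage is inferred, she should verify that contrast grows with n.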